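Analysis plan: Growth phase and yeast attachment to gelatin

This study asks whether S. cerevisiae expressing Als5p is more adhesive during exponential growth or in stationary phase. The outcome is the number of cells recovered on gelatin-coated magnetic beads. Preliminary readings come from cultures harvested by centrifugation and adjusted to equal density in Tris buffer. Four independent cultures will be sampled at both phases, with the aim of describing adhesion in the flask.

The primary analysis will use only cells that have never been pelleted. Preliminary readings will be excluded because a spin and gentle resuspension can inflate this force-sensitive binding by around 70%, possibly differently at each phase.

Cultures will grow in synthetic medium with 50 mM MES at pH 5.5, and pH will be checked at sampling. Density will be read on a discarded aliquot and matched by gentle dilution with matching medium. Triplicate 1 mL samples will receive one bead per ten cells and shake for eight minutes at 170 rpm. After one gentle bead wash, cells will be released in 1 M NaOH for twenty minutes and quantified by calibrated OD600. Counts will include aggregated cells.

We will report the geometric mean of the stationary-to-exponential ratios, with a confidence interval across cultures.

Because the handling effect is not well characterized, each phase will include an aliquot spun and resuspended in its own medium, reported relative to untouched cells. Any later transfer procedure must reproduce untouched binding within 15% when rehearsed in culture medium.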